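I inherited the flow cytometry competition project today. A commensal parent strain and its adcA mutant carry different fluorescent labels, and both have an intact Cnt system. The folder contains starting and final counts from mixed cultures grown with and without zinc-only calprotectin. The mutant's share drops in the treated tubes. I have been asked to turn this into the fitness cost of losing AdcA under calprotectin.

I can't get that cost from these tubes. The variant leaves manganese and iron loose, which may compromise Cnt's zinc supply and make AdcA unusually valuable. Counting cells doesn't change that chemistry. I'll rerun the competition across wild-type protein doses, keeping background metals fixed. For each strain, R will be its fold expansion with protein divided by that without, and the cost will be 1 − R(mutant)/R(parent). The mechanism is only inferred, so I'll run the variant alongside and report it separately. The disadvantage could vanish with native protein.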